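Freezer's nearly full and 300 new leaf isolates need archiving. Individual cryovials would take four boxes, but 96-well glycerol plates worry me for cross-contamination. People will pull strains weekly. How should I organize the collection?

I'd keep one master tube per isolate and use 96-well plates only as working copies. Weekly pulls will eventually contaminate or warm a plate, so you need a clean source to remake it from. Four boxes is only about a third of a typical rack, but if that won't fit, use 0.5 to 1 mL screw-cap tubes in 96-position racks. All 300 then fit in four microplate footprints, and each tube opens separately.

- Purify each isolate through two rounds of single-colony streaking, then freeze a fresh, dense culture at -80 °C in 20% glycerol, for example 300 µL of culture plus 200 µL of 50% glycerol in a 1 mL tube. For poor growers in broth, suspend cells scraped from agar.
- Make working plates from the same cultures, at 100 to 150 µL per well. Four plates of 75 leave 21 wells each for scattered medium blanks, which reveal contamination. Group fast and slow growers separately.
- Seal plates with freezer-rated foil. To pull a strain, keep the plate on dry ice, wipe the foil with ethanol, pierce that one well, scrape and patch it. Thawing and peeling seals cause much of the cross-contamination.
- Have people streak every pull on agar and keep their own stocks of strains they use often. Limit master access to one or two people.
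- Give each isolate a permanent ID, and record its position, source, medium, 16S identity and a colony photo in a shared sheet. The photo makes mix-ups much easier to spot.

If people mostly want a few strains at a time and the budget allows, a second set of racked tubes is a better working copy. Plates win for screening the whole collection with a pin replicator, in which case make several and treat each as disposable.

Before discarding the original agar plates, check that the frozen stocks revive. Make a backup plate set the same day and put it in another lab's freezer.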